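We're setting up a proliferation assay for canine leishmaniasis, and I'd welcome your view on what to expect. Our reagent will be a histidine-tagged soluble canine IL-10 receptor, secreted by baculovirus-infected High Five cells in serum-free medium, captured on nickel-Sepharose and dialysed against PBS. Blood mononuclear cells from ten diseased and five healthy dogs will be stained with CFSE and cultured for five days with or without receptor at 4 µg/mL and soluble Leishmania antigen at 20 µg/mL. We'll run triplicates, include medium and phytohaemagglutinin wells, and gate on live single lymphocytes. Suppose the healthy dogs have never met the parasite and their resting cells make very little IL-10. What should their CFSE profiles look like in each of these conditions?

I'm following the dye first: CFSE binds cell proteins and halves with each division. Some leaks out early without division, so day-five medium wells define the undivided peak. Unexposed dogs have too few Leishmania-specific lymphocytes to give an appreciable recall response, although crude antigen may cause slight cross-reactive division.

The receptor should capture IL-10, but removing a brake does not supply a stimulus, and there is little IL-10 here anyway. Could something else travel with it? Insect proteins, baculovirus or endotoxin could partly survive nickel capture and stay inside the dialysis bag. They would have to drive several percent of lymphocytes into division to change the picture. After affinity purification and dilution to 4 µg/mL, some monocyte activation is more plausible than that, and the receptor-only wells will reveal any effect.

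I therefore expect a single bright, undivided peak with only a small background tail in medium, receptor alone, antigen alone and antigen plus receptor, with all four nearly superimposable. Phytohaemagglutinin should produce extensive division, seen as successively dimmer peaks or a broad smear, provided the lymphocyte gate includes the enlarged blasts.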